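A protein designer naturally assumes that a folded, heat-stable scaffold will present its grafted binding motif properly. Yet it may barely bind until a distant crosslink is added, possibly because its helices sit in the wrong arrangement.

Likewise, mice lacking Wnt secretion from blood vessel linings retain some liver cells that stain for the enzyme activating carbon tetrachloride. A single dose nevertheless causes no detectable injury, possibly because too little is activated. Both signs promise more than they measure.

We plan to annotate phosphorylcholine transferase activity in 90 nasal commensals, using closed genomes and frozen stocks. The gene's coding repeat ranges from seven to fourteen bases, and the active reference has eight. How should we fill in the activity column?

Sequence shows only that a starting requirement is met, so it can miss later failures.

| Case | Encouraging sign | Real outcome |
|---|---|---|
| Scaffold | Folding | Binding |
| Liver | Staining | Injury |
| Transferase | Intact frame | Modification |

Calling by frame would thus overcount active isolates.

**Learn:** in this enzyme, eleven bases preserve the frame, but the one added glycine eliminates detectable modification. The reason is unknown.

**Do:** predict ON for otherwise identical eight-base alleles, and OFF for disabling frameshifts. Mark eleven and fourteen "in frame, function unresolved", expecting eleven to fail. Assay several isolates of each beside active and frameshifted controls, checking that the acceptor is present. Enter ON only for consistently positive lengths.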